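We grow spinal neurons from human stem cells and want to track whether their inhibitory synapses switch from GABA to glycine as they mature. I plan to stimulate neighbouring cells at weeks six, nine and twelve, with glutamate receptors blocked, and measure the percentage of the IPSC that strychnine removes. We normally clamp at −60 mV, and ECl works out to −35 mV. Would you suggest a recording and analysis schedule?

Keep those ages, but budget for a full voltage series in every neuron. Percentage block reflects driving forces as well as receptors. Despite dialysis, reversals can sit up to some 30 mV more negative than predicted, with a 10–15 mV gap between transmitters. If the GABA reversal drifted towards −60 mV with age, you would see a convincing but false switch.

Use a caesium solution containing QX-314, and stimulate late in steps covering −105 to +15 mV. Collect control and strychnine series, finishing with added gabazine to establish complete block. Use identical stimuli and measurement windows at all ages.

Plot baseline-subtracted responses against voltage, adjusted for junction potential and series resistance error, and draw splines through them. What survives strychnine is the GABA curve, and what disappears is the glycine curve. Their gradients at −60 mV are the conductances, so track g_gly/(g_gly + g_GABA) over time.

Support for separate reversals is uneven, and your cultures may lack them. Compare the two at each age before trusting percentage block.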